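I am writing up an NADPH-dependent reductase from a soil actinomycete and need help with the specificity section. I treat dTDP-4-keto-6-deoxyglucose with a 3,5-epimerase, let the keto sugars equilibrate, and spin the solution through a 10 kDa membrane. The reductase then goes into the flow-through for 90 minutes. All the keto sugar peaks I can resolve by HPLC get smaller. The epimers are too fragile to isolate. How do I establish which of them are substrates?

A falling peak shows that a compound has been lost, but it does not show which reaction removed it. Epimerase activity can persist in a flow-through, and a reductase specific for one keto sugar will then exhaust the others as they convert into it. Your assignments must rest on products and on reactions demonstrably lacking that activity.

Begin by adding fresh starting keto sugar to the flow-through without reductase. Watch for its epimerisation throughout 90 minutes, whatever the membrane rating suggests. This is your most important control. Simply incubating the flow-through will miss the problem, since its composition has already settled.

If you find activity, try a different separation, such as affinity removal of the epimerase. Repeat the test and make sure your fragile sugars have survived. In a parallel reduction, add epimerase back on purpose. Peaks whose loss accelerates are probably feeding the real substrate.

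Now count and identify the reduced sugars, starting with very early samples. A stereospecific reductase normally makes one product from each substrate, so several losses with a single gain suggest interconversion. Use a second separation to look for comigration. Watch also for a product that continues to rise after its supposed precursor is gone.

To assign those products, simplify the input. Offer the starting keto sugar with no epimerase ever added, as it may be reduced itself. Since you cannot isolate the rest, generate a subset with a more selective epimerase, and test that filtrate too.

Finally, reconcile keto sugar loss with product formation and NADPH oxidation, against a reductase-free control. Decomposition to dTDP also shrinks peaks.

Carryover has been deduced from reaction behaviour in just one system, and its frequency is unknown. If your flow-through is inactive, and neither buffer nor reductase preparation interconverts the isomers, losses with matching products establish acceptance. Failing that, report that at least one isomer is reduced, without relative specificity constants.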